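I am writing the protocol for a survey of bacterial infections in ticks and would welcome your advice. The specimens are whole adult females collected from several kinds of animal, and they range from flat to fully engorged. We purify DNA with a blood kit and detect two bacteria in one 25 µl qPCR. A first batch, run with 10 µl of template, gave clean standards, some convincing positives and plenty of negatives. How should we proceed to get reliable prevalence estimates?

Cut the template to 2 µl of undiluted extract per reaction, run in duplicate, for every tick. Larger amounts from host-collected specimens can inhibit amplification, and neither your kit nor a flat abdomen rules that out. Affected wells usually go blank instead of rising late, sometimes for only one bacterium, so they pass for true negatives.

Next, prove the volume. Take 40–50 negative extracts representing each host and feeding stage. Unfed colony ticks are no substitute, since they can amplify well where yours fail. Put 10,000 copies of each target per reaction into the master mix, and compare 2, 5 and 10 µl of extract with a well containing spike alone. Look at Cq, but above all count complete failures for each target. Require zero, reducing the volume further if necessary. None among 50 puts the upper 95% limit near 6%.

Finally, repeat your first batch's negatives at the accepted volume before reporting prevalence. Published experience is inconsistent, which is why this check must use your own kit and assay.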